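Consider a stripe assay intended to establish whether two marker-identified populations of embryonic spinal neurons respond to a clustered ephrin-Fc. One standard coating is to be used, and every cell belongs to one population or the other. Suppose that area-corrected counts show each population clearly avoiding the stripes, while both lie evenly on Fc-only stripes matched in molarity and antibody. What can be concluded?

Stripe counts reveal a preference at the coating tested, so a clear bias says more than an even spread does. Evenly spread cells may still be responsive: embryonic mouse striatal neurons look indifferent to an EphB1-Fc coating that repels presumptive interneurons, yet gather on a stronger one. Such a result calls for comparing doses. Here, however, both populations, scored separately, avoid the cue while their controls stay even. There is no even spread to misread, and no stronger coating is needed. Report that both respond by avoidance at this dose.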